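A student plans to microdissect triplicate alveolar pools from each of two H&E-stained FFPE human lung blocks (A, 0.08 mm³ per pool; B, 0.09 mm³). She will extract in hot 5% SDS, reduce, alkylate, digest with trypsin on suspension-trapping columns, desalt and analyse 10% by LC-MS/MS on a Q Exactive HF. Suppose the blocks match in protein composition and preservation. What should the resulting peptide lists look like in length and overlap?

Let's start with how much peptide reaches the instrument. A solid 0.08 mm³ of tissue weighs about 80 µg and holds roughly 8 µg of protein. If the outlined volume includes airspace, we may have only 1–3 µg. Allowing for incomplete recovery and a 10% injection, we load roughly 50 to a few hundred nanograms, enough for thousands of peptide identifications on a Q Exactive HF with nanoflow chromatography.

Could we still be so short of material that B's extra volume gives it a much longer list? B has only 12.5% more tissue, so each signal rises by about that much, and only peptides already near the detection threshold are gained. Identifications generally grow less than proportionally with load in this range, so we expect a gain of a few percent. A substantial gap would need something like a twofold input difference or near-total sample loss. Ordinary variation in recovery will probably hide B's advantage.

We should also ask whether matching composition means identical lists. With data-dependent acquisition, the instrument picks a somewhat different set of weak precursors each time, so even repeat injections disagree. Residual formaldehyde modifications and poorly digested matrix will shorten the lists too, but with matched preservation they affect both blocks alike.

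So we expect six lists of similar length, probably several thousand peptides each, with substantial but incomplete overlap. As a rough estimate, 60–75% of the peptides in one run should appear in another, with higher agreement at the protein level. An A pool should overlap a B pool about as well as it overlaps another A pool. Abundant collagen, histone and cytoskeletal peptides will recur throughout, while those unique to one block will mostly be weak, intermittently sampled signals.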